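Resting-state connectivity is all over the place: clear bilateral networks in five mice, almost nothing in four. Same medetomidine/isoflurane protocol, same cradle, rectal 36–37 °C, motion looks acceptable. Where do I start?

Start with the sedation each mouse actually received, because the same protocol can produce quite different depths. Compare the good and bad animals for heart rate, breathing, total isoflurane exposure and time from bolus to scan. A long setup can suppress networks well after you turn the isoflurane down, while a leaking or misplaced line underdoses medetomidine, often showing as a missing heart rate drop. Check the line, keep induction brief, and scan at a fixed time, around 30 minutes after the bolus, on about 0.5% isoflurane.

Next I'd suspect breathing, since hypercapnia or hypoxia can flatten connectivity at a normal temperature. Check nose cone fit and neck position, and aim for saturation above 95%. Oximetry won't reveal CO2 retention, so get a blood gas or transcutaneous reading if you can.

Before using more mice, compare temporal SNR, registration and framewise displacement across all nine, and see whether failures cluster by day or operator. Then correlate left and right somatosensory cortex in each half of the run. Connectivity that emerges late suggests lingering isoflurane, whereas fading suggests drifting sedation or CO2. Poor temporal SNR points to coil placement, shimming or residual motion.

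Next session, run that correlation on a five-minute scan, and repeat after 15 minutes if it's weak. If results remain split, intubation and ventilation usually improve consistency.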